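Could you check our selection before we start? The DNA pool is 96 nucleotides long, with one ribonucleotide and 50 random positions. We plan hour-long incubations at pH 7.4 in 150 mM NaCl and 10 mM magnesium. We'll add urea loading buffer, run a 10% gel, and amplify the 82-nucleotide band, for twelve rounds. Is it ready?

Not yet, because position on a gel is your only test of success. Different molecules can travel equally far, and all get credited to the one you expected. Bacterial plasmids are undercounted this way when a circle, once cut open, lands on the band of a linear plasmid.

Your second occupant would be intact DNA compact enough to pass for 82 nucleotides. You would overestimate cleavage and amplify the impostors every round, until they might dominate.

Salt carried into urea buffer lets some guanine-rich strands fold within minutes of cooling, and they stay folded in the gel. Quench with twofold EDTA over magnesium, ethanol-precipitate, and wash with 70% ethanol. Dissolve in 7 M urea with EDTA and no added salt, heat at 90 °C for five minutes, and load immediately. When a band appears, elute some, heat it without salt, and rerun it at once beside markers. Anything that returns to 96 nucleotides was never cut.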